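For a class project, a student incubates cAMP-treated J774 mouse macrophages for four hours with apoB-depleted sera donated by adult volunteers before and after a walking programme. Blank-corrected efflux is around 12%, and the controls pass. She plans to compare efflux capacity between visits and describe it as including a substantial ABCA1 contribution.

1. What would be wrong with quickly assigning ABCA1 a tenth of this signal?

That would probably understate it. The expectation of roughly one point in 10-12% belongs to apoB-depleted mouse serum.

2. Which fact settles whether that expectation applies?

The donors are people. Although the cells come from mice, the serum supplies the acceptors, and human serum supports substantial ABCA1 efflux.

3. How should she proceed?

She should follow her plan, averaging replicate wells and analysing each volunteer's after-minus-before change in total efflux with a paired test.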